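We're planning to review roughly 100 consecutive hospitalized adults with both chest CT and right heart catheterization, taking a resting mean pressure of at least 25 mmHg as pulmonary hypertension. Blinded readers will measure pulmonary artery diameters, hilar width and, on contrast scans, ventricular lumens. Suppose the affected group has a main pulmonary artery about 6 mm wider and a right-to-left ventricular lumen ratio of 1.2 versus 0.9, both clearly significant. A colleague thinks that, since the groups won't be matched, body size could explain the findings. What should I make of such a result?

Larger people do have wider pulmonary arteries, so the question is how much difference size could make. As a rough estimate, diameter rises by a few millimetres per square metre of body surface area. Even a sizeable imbalance between your groups, say 0.2 m², would then account for about 1 mm. Producing 6 mm would require an implausible difference in build between two groups of adults drawn from the same consecutive series.

The ventricular ratio is even harder to explain that way. A larger person has larger right and left ventricles, so size mostly cancels when you divide one by the other. A shift from 0.9 to 1.2 means the right ventricle has gone from smaller than the left to larger, as expected with pressure overload.

Body size is therefore not a credible explanation for differences this large. You should read the wider artery and higher ventricular ratio as real CT correlates of catheter-confirmed pulmonary hypertension in your population.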